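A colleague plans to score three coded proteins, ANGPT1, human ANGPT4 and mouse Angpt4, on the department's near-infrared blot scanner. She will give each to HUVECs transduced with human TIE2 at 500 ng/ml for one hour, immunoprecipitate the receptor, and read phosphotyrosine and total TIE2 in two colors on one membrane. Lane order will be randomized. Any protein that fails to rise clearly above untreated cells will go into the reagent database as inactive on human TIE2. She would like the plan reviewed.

The blinding is sound, but the scoring rule could mislabel mouse Angpt4. In these cells it gives a relatively low signal on blots of immunoprecipitated TIE2, yet it raises the ratio of phosphorylated to total TIE2 at cell-cell junctions. A small active pool may be getting averaged in with the rest of the receptor, although antibody differences could also account for the disagreement. Changing the scanner addresses neither possibility, so she should add a junctional measurement.

1. Grow the transduced HUVECs to confluence on coverslips. Apply each coded protein at 500 ng/ml for one hour, and include unstimulated cells and a known ANGPT1 control.
2. Fix the cells and stain for total TIE2 and phospho-Tyr992 TIE2.
3. Collect confocal images at constant settings. Choosing cells at random, outline a few hundred junctions per condition across repeat experiments.
4. Divide the phospho-TIE2 intensity by the total TIE2 intensity within each outline, and compare with unstimulated cells. This is the comparison that protects her from a false verdict.
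5. Blot parallel cultures with the same phospho-Tyr992 antibody to find out whether a matched blot could do the job in future.

If a protein is negative in both assays while ANGPT1 works, she should give it to HUVEC spheroids in fibrin at 500 ng/ml for 24 hours. Aprotinin must be left out because it suppresses the response. ANGPT1 should enlarge the lumens relative to untreated spheroids, and enlargement by the test protein counts as a TIE2 effect only if TIE2 knockdown suppresses it. Any claim of species restriction would also need cells from the ligand's own species.

She can keep the scanner for proteins that blot clearly. A protein that is positive only at junctions should be entered as active and followed by imaging.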